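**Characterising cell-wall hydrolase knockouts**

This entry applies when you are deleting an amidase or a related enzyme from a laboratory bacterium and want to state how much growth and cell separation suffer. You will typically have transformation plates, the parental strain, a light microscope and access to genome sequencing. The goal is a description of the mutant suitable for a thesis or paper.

1. **Freeze and examine several independent isolates immediately.** Much of the defect can fade within some five passages, with no suppressor detectable. Rebuild if only older cultures survive.
2. **Work from plates and keep tiny or sticky colonies.** The worst affected may not grow in broth.
3. **Passage mutants and parent five times, or more to match your working stock.** Count construction steps and freeze intermediates. The evidence covers one species and establishes no safe number.
4. **Compare early and late stocks together, with minimal regrowth.** This is the direct test for recovery.
5. **Measure all chains and clumps in gentle wet mounts.** Recovery shows in the loss of the longest chains.
6. **Assess traits individually.** Some persist while others improve.
7. **Sequence both stages and complement.** These address the cause of a defect but cannot establish its initial size.
8. **Report both states with passage numbers.** The earliest best estimates severity, though even a first colony may have adapted. Use later cultures only for stable traits. Without early data, say that the defect may originally have been worse.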